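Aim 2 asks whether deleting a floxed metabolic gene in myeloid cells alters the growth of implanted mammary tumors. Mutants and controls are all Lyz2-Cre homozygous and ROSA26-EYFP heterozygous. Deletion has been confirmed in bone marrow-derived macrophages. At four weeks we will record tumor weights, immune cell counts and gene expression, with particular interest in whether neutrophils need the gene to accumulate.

The neutrophils of interest reside in tumor tissue, where Lyz2-Cre labeling can fall well below healthy blood values even with both alleles present. We provisionally expect EYFP in one fifth of them, and in half of monocytes, macrophages and CD11b+ dendritic cells. Treating every neutrophil as a knockout could therefore hide an effect or assign it to the wrong cell.

Published experience is inconsistent, so a four-week pilot will establish our own fractions in both genotypes. We will identify populations by surface staining, then score EYFP against Cre-negative tumor-bearing mice. Blood and lung will be run alongside, with alveolar macrophages, which should be almost all labeled, as the positive control.

Sorted EYFP-positive and EYFP-negative cells will be tested for genomic recombination at the reporter and, separately, at the metabolic gene, since loci recombine at different rates.

The primary expression analysis will compare reporter-positive mutant cells with reporter-positive control cells. If neutrophil numbers change while few are targeted, we will consider an indirect effect of better-targeted cells, such as macrophages, and test it by depletion or adoptive transfer.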